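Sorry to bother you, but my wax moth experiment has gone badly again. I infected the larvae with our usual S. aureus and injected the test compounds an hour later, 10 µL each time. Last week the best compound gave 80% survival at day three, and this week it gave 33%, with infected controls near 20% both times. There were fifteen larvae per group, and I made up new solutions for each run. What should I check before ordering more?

Check how the two solutions were made, but there may be nothing wrong with your technique. Your results are 12 versus 5 survivors out of 15, with 95% confidence intervals of roughly 52 to 96% and 12 to 62%. That gap is larger than chance usually gives, but the best compound in a first screen tends to have been lucky, and true survival around 55% could produce both. The steady controls argue against a large change in infection.

The quickest clue is in your other groups. If only the winner fell, suspect chance or that one solution. If everything fell, including any reference antibiotic, look for something shared.

For the solutions, recheck weights, dilutions and final solvent concentration, and look for crystals an hour after diluting into buffer. Weighing just a milligram or two is unreliable, so make one larger stock and freeze single-use aliquots if it is stable. Next, compare inoculum plate counts if you have them, because a heavier dose can overwhelm a marginal compound while barely changing controls that mostly die anyway. Finally, compare larval batch, weight and storage time.

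Then go ahead and order. Use cream-coloured, active larvae of about 250 to 350 mg within a week of arrival, and randomize them. Test the lead with 20 to 30 per group on three separate days, alongside infected vehicle controls, an antibiotic your strain is susceptible to, and uninfected groups given vehicle or compound. Give everyone both injections, using opposite last prolegs and watching for leakage. Plate the inoculum each time, score daily while blinded, and analyse the survival curves stratified by run.

If the antibiotic protects consistently and your compound still wavers, try half and double the dose, solubility and toxicity permitting. You may simply be at the edge of its effective range.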